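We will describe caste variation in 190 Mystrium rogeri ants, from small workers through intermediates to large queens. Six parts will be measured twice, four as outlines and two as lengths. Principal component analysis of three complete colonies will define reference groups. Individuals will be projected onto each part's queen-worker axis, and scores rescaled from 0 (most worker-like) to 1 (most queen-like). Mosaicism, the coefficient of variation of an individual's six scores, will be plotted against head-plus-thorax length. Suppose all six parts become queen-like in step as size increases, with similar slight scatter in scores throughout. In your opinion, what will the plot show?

I'll start with what each step does to these ants' measurements besides its intended job. Positioning a part and tracing its outline adds some error, perhaps more in tiny workers, but measuring twice reduces it, and the scatter is stipulated to be similar throughout. Projection onto an axis defined from three colonies could tilt or stretch one part's scores relative to another's. However, if all six scores advance in step, that mismatch must be small.

Rescaling looks like mere bookkeeping, but it also places zero at the most worker-like specimen. That zero is arbitrary, and the next step depends on it, because the coefficient of variation divides the standard deviation of the six scores by their mean. Here the numerator stays about constant while the denominator climbs from near zero in workers to near one in queens.

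Is that enough to matter? If I take an illustrative standard deviation of 0.05, a worker averaging 0.1 has a coefficient of 0.5, an intermediate averaging 0.5 has 0.1, and a queen averaging 0.9 has about 0.06. That is a roughly ninefold difference with identical disagreement among parts. For it to be negligible, worker and queen means would have to be similar, which the scaling prevents. Compression of scatter against the boundary could soften it, but hardly erase it. If I reversed the scale so that queens were zero, the same ants would make queens look the most mosaic.

I therefore expect a falling, roughly hyperbolic curve, with high and widely scattered mosaicism in the smallest workers, dropping steeply and flattening through the intermediates to a minimum in queens. That trend would come from the index and would not show that workers are more mosaic. I would plot the standard deviation of the six scores against length instead. It should be low and approximately flat under your supposition, whereas truly mosaic intermediates would produce a hump.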